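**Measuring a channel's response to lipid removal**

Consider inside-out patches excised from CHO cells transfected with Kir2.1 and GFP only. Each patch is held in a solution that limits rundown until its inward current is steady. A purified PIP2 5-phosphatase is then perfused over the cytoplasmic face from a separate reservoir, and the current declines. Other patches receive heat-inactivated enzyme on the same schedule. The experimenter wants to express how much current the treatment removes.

Most people would first divide each patch's final current by its starting current, and here that is the right analysis. It cancels differences in channel number between patches, provided that the treatment has not already affected the starting value.

That condition can fail when cells express a recruitable phosphatase such as Pseudojanin. The enzyme is active before rapamycin and, with its anchor, can nearly abolish a sensitive current such as KCNQ1/KCNE1. Results differ between laboratories, so users of that system should check uninduced current density against phosphatase-dead controls.

These cells, however, received only channel and GFP. The added phosphatase first meets the membrane after the baseline has been recorded, so it cannot have lowered that baseline.

Proceed as usual. Subtract leak, measure current at the same voltage before perfusion and after a fixed exposure, and calculate for each patch:

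Fractional inhibition = 1 − (current after / current before).

Treat the patches given heat-inactivated enzyme identically to account for rundown and solution exchange. Compare the two groups, and report their means, confidence intervals and numbers of patches.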